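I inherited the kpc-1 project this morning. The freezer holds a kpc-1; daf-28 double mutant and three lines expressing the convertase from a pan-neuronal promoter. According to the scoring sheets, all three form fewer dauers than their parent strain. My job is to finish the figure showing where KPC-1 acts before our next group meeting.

Most people would repeat the neuronal rescue and label neurons the site of action. But convertase transgenes sometimes work from tissues without detectable substrate, perhaps by secretion, so intestine might do equally well. Reports conflict, and some phenotypes are rescued only from specific neurons, so I have to test ours.

I will add intestinal and muscle lines, scoring each against its non-transgenic siblings. Then I will remove endogenous kpc-1 separately from neurons and intestine in daf-28 animals. I will call a tissue necessary only if removal there raises dauer formation.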